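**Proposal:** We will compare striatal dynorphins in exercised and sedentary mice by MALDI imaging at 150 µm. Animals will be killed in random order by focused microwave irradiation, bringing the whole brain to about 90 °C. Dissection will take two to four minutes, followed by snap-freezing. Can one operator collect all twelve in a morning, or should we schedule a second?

**Review:** A variable pause before freezing caught my attention, since unfinished reactions turn more starting material into product the longer a specimen sits. Mouse blood loses arginine even on ice, probably because arginase keeps making ornithine from it.

In brain, the corresponding loss requires working peptidases. After ordinary decapitation, they deplete intact peptides even with freezing at one minute, so fresh brains need stabilizing at 95 °C first. Your method of euthanasia, however, denatures those enzymes before the skull is opened. With nothing left to do the cutting, a slower dissection won't masquerade as lower dynorphin. Schedule one operator, and freeze the brains directly, as written.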